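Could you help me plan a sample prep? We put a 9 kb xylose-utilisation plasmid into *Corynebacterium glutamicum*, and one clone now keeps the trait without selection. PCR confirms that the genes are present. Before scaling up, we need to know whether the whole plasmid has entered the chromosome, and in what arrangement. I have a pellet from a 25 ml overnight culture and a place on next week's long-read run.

You need reads spanning the insert and both junctions. Bead milling can cut DNA to 2–8 kb, and detergent-only lysis can fail outright. Try Zymolyase: though sold for yeast glucan, which your cells lack, it contains protease that may assist detergents.

Combine your pellet, 30 units of the 100T grade and 2 ml of solution containing 2% each Triton X-100, Tween-80 and SDS, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A. Warm to 50°C (30 minutes), shift to 37°C (3 hours), then phenol-chloroform extract gently and precipitate. This isn't widely tested, so check that fragments approach 20 kb.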